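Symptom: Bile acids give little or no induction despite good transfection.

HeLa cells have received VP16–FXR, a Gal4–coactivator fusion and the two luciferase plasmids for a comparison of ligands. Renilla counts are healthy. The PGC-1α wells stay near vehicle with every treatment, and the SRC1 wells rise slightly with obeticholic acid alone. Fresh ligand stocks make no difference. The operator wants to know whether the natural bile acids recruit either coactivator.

Likely cause: The cells may need more RXR. This partner is often omitted because Gal4 does the DNA binding, but FXR can depend on it for detectable recruitment. A stronger agonist does not reliably compensate.

Remedy: Work through these steps before scoring any ligand as inactive.

1. Cotransfect RXRα that has no Gal4 or VP16 attached. Bracket 5 ng per well in 96-well format, include a zero, and keep DNA mass equal with empty vector.
2. A day later, challenge each coactivator with vehicle, obeticholic acid and a weaker agonist for 24 hours.
3. Normalize firefly to Renilla, then to vehicle from the identical mix. Check whether RXR alters the background.
4. Use the least RXR that consistently restores induction for all subsequent ligands.
5. Verify that the response is lost with RXR plus empty VP16.

If it persists: Confirm RXR expression before investigating uptake. Obeticholic, chenodeoxycholic and lithocholic acids work without an added transporter, whereas conjugates might require one.

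Scope: This remedy rests on HeLa cells and two coactivator constructs. The wells without added RXR show whether your system needs it.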